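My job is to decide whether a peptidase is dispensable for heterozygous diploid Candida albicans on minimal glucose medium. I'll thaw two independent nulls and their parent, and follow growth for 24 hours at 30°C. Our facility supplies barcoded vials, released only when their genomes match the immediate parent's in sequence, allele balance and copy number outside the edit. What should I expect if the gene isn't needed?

I'll be inferring tolerance of a loss from cells picked for living through it. That goes wrong when recovery enriches a second change that makes the first tolerable. In this species, every null can have a chromosome largely turned homozygous, possibly because it couldn't otherwise survive, and good growth then leaves the parent's needs unresolved.

For that to happen, though, the nulls must differ from the parent beyond the deletion. Lost heterozygosity would upset allele balance, and a gained or lost chromosome would alter copy number, so neither would pass the release criteria. I'm starting directly from those vials.

I'll run the ordinary growth curves. If the peptidase isn't needed, both nulls should grow, though not necessarily at the parent's rate, and I'll report it as dispensable on this medium at 30°C.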